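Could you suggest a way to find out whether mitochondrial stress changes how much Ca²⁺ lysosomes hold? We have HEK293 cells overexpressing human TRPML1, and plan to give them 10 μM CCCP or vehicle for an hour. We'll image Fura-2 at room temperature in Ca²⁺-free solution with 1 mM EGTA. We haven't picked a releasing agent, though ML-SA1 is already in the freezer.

Entry across the plasma membrane is the usual concern with an overexpressed channel, but your EGTA bath takes care of that.

What I would think about is that your treatment can act on one of the exits through which you might measure the store. Flow out of any reservoir depends on how easily the outlet opens as well as on what lies behind it. An outlet left ajar can lower the level and still deliver a stronger burst on demand.

Here the outlet is TRPML1, and the oxidants generated under CCCP keep its open probability raised. If you simply used what is in the freezer, you would see a taller peak and might report that lysosomes had gained Ca²⁺, when they have probably lost some.

Under your conditions, expect the response to GPN, which bypasses TRPML1, to shrink while the ML-SA1 peak grows. Overexpression doesn't prevent this, probably because sensitized gating outweighs a partial loss of stored Ca²⁺. So make GPN your gauge of content, remembering that it is a rough one and can also mobilize ER Ca²⁺. Apply ML-SA1 to separate sister coverslips, at a dose titrated to leave room for an increase. For each probe, subtract the baseline and divide the treated peak by the vehicle peak. Report a GPN ratio below one with an ML-SA1 ratio above one as suggesting a tonically active channel and a partly drained store.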